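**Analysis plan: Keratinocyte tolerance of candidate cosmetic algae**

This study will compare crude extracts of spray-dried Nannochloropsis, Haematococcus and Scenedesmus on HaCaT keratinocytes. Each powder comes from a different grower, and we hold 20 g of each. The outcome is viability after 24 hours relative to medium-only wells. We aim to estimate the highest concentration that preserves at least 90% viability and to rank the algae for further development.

**Primary comparison.** Rankings will use biomass washed before disruption. Direct homogenates carry cultivation residues, even from freshwater species, so ranking them could reflect the growers' processing. The distortion can be slight or several hundredfold, which rules out a shared adjustment.

**Preparation.** Powders will receive two gentle washes at 10% w/v in isotonic medium, with the slowest spin that pellets them. We will restore the volume, bead-mill at 4°C, confirm rupture and clarify at 200 × g for 10 minutes.

**Estimation.** Washed and unwashed preparations will share plates, covering 1% to 0.0001% in tenfold steps, followed by finer steps. Concentrations will refer to starting powder mass. Support for this approach comes from short exposures judged by microscopy, so all limits will be established at 24 hours.

**Controls.** Retained washes will be assayed at powder-equivalent doses, and toxicity in the last will trigger further washing. Protein and pigment in each fraction will show whether improved tolerance could reflect depletion.

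**Interpretation.** We will describe toxicity recovered in washes as removable, without assuming that salts caused it. Claims about whole powders will require both fractions.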